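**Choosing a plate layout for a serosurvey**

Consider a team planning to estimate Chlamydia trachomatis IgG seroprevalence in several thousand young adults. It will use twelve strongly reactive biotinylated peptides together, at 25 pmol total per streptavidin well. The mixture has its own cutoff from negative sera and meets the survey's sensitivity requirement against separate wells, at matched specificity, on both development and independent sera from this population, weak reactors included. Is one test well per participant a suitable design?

The design is suitable. Trouble arises when investigators condense a panel into one well and assume that its coverage is unchanged. At a constant, saturating total, the combined peptides ordinarily produce less signal than a serum's best peptide alone, and even strong mixtures can miss positives. The extent depends on the assay and differs across laboratories, which is why a new mixture must be compared with separate wells.

Here that requirement is already met. The validation covers the same mixture, antibody class and population, and includes the weak sera that are easiest to lose. A change of peptides or a move to IgG3 would call for a new comparison, but neither is proposed. Running twelve wells per person would spend plates and serum on a settled question.

Routine survey practice therefore applies. Keep the validated coating and detection conditions, put positive and negative controls on every plate, and classify sera by the mixture's cutoff. Report prevalence with a confidence interval, allowing for assay sensitivity and specificity. The team should proceed with one well per participant.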